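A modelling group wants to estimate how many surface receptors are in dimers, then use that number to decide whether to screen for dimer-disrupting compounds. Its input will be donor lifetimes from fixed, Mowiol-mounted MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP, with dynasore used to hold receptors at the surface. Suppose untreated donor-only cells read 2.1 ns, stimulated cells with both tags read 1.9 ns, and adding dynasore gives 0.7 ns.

**What efficiencies would enter the model?**

Using E = 1 − τDA/τD, the lifetimes with and without acceptor give about 10% for ligand and 67% with dynasore. Taken literally, the second value would suggest a heavily dimerised surface pool and favour the screen.

**Why can that value not support the decision?**

Dynasore treatment adds green and red light to cells prepared this way, probably through the drug's own fluorescence, and that alone lowers the apparent lifetime to about a third. Every dimer estimate built on it inherits the error. Substituting a drug-treated donor-only reference may not repair it, because the contaminating share differs between bright and dim cells.

**How should the group obtain a usable input?**

It should use knockdown or dominant-negative dynamin and verify the internalisation block. An alternative drug must first match vehicle in cell-free, untransfected and donor-only wells, with lifetime and both raw intensities read before fixation and after mounting. The group should exclude the 67% and postpone the screening decision until it has measurements made without dynasore.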